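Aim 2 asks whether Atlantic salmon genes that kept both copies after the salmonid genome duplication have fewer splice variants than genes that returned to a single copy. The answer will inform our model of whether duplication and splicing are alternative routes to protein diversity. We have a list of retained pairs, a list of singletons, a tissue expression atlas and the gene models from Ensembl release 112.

We will treat ten annotated transcripts as "ten or more" and analyse those genes separately in both classes. Counts in this release stop at ten, possibly through a technical cap, so taking them literally could understate the richer class and hide the difference our model predicts.

After confirming the ceiling in the unfiltered annotation, we will report each class's fraction at ten and calculate means only for genes below it. We will run an expression-stratified permutation Wilcoxon test with ceiling genes excluded, then tied highest. Disagreement will leave the evolutionary conclusion provisional.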